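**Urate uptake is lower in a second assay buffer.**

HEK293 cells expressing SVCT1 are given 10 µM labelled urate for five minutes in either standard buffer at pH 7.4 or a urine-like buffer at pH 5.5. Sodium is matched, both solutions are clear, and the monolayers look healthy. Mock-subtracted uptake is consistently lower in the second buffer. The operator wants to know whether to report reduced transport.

This pattern arises because acid reduces SVCT1 activity, so less label enters the cells during the incubation.

Expecting a loss of activity away from neutrality is misleading on the alkaline side. At pH 10, brief SVCT1 urate uptake is roughly equal to that at pH 7.4 despite dianion formation. Once verified with tracer, that allows millimolar urate to be dissolved for saturation curves. Here the test buffer is acidic, so that tolerance does not apply, and the straightforward reading is correct.

Complete the usual analysis.

1. Confirm that uptake is linear over five minutes in both buffers.
2. Obtain clearance by dividing cell counts per milligram of protein per minute by counts per microlitre of medium.
3. Subtract the mock clearance measured in the same buffer.
4. Report the ratio of pH 5.5 to pH 7.4 clearance, with a confidence interval, as reduced transport under acidic conditions.

The buffers need no adjustment. A single tracer concentration cannot show whether Km, Vmax or both changed, so limit the conclusion to uptake.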